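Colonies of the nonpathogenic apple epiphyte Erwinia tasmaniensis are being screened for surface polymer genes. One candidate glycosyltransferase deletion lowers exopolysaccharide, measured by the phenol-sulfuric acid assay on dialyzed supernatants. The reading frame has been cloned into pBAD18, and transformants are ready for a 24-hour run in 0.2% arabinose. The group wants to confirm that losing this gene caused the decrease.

A low yield from that run could be mistaken for proof that the gene is wrong. Plasmid-derived enzyme equals leakage plus induced synthesis. If leakage is sufficient and surplus is inhibitory, yield will be low with no gene, normal without arabinose, and low again after induction.

It follows that the uninduced culture is a primary test. It also follows that a harmful surplus should show up in the wild type, which has no shortage to correct.

Give both backgrounds either clone or empty vector. From arabinose-free starters, grow them without glucose at zero, 0.2% and preferably intermediate doses. Harvest by growth phase and normalize to density. The gap between empty-vector wild type (W) and mutant (M) is what the complemented mutant (C) must close, so rescue at each dose is 100 × (C − M)/(W − M) percent.

Consistent rescue at zero confirms the gene. Failure at a dose that harms the clone-bearing wild type proves nothing. Precedent is sparse, and this gene may need induction, so raise the dose if rescue is partial and harmless. If none succeeds, try single-copy expression from the native promoter.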